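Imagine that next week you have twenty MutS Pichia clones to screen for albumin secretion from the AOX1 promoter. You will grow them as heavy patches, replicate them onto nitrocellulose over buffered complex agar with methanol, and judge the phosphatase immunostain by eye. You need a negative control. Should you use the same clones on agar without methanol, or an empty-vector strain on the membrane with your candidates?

Most of you would leave out the methanol. It is the same clone with one ingredient missing, and you have learned that AOX1 needs that ingredient. But an albumin-secreting MutS strain, blotted this way, stains as darkly with no added methanol as with one percent. Call that color background, and you have just discarded a real producer.

Why does it happen? Perhaps leaving glycerol partly releases the promoter from repression, and enough protein collects to saturate the stain. Perhaps methanol drifts over from other plates. You can choose your control without settling that.

Take the empty-vector strain. It cannot make albumin, and it shares the membrane, the antibodies and the development time, so it shows you what staining looks like without product. Expect a faint tint if you develop for long, because the host has phosphatases of its own. Count only patches that are darker.

Now, that tells you about specificity. It doesn't tell you about induction. If you want to use the methanol-free plate too, it has to pass a test. Replicate your clone and the empty-vector strain onto three plates: one inducing, one without methanol sitting beside it, and one without methanol, sealed and incubated elsewhere. Wash the cells away, stain the membranes together, and take pictures early and late.

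Look at the empty-vector patch first. Is it dark? Then stop and sort out your background. Otherwise, look at your clone. If it stains only on the inducing plate, omitting methanol works, and those pale patches are no sign of a failed assay. If it stains on the neighbor but not on the isolated plate, suspect vapor. If it stains even in isolation, the signal needs no added methanol and that control is out. And if an early difference has gone by the late picture, your stain is saturating.

So next week, put the empty-vector strain on every membrane, pick the clones that outstain it, and confirm their supernatants by Western blot.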